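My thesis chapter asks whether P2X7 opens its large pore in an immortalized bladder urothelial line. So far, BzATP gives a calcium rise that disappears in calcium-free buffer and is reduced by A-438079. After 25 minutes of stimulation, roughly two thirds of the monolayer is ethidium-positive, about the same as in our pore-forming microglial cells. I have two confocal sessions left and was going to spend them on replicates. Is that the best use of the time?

Spend those sessions recording TO-PRO-3 and ethidium uptake side by side, from the moment of stimulation. Your calcium data support receptor activation, but ethidium can get in without the canonical pore, which passes cations up to about 900 Da. The urothelial cells could equal the microglia with ethidium and still shut out the bulkier dye.

Give each dye its own wells of both cell types, treated with vehicle, BzATP, or BzATP plus A-438079. Capture frames every few seconds for your 25 minutes at 37°C with controlled pH. Use 543 nm excitation and emission near 605 nm for ethidium, and 633 and 661 nm for TO-PRO-3. Place each threshold three standard deviations above the vehicle mean, omit shedding cells, and report percent positive and time to first uptake.

If both dyes enter and A-438079 inhibits them, you have support for the pore. If the microglia take both and your line takes only ethidium, write that no large pore was detectable under these conditions, and try longer or stronger stimulation. Avoid quoting a size cutoff, because the dyes also differ in charge.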